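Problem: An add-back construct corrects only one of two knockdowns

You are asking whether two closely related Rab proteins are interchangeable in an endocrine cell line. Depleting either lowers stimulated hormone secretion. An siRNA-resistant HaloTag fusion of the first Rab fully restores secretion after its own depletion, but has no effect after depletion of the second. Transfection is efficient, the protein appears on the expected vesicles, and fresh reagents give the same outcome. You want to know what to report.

**Possible causes:** The Rabs may differ in function, or the tag may limit substitution. A partly impaired fusion can localize normally and fully correct its own depletion while falling short in a relative's role.

**Action:** Repeat the experiment without the tag before reporting that the proteins are not redundant.

1. Express resistant, untagged versions of each Rab from a vector with a separate fluorescent marker.
2. Test both in each knockdown, beside empty vector and the fusion.
3. Immunoblot for the Rabs, since unequal amounts can mimic a tag effect.
4. Measure secretion against both unrescued and control cells.

**Interpretation:** If the untagged first Rab corrects loss of the second, report substitution at that expression level. If it corrects only its own loss despite adequate expression, and the second Rab's add-back works, report evidence of a specific function. Neither outcome settles the opposite direction or other readouts.

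Removing a tag often changes nothing, and evidence on how often it matters is sparse. If you cannot check, report the fusion's failure and state that the native protein is untested.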